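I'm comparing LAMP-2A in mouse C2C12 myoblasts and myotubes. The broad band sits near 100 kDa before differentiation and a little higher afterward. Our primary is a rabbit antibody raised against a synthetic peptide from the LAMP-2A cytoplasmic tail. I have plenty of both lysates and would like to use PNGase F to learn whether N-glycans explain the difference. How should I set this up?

The standard approach is to digest both samples and look for convergence, and its weakness is that the antibody must still bind afterward. That matters with the rat clone GL2A7, which can leave a blank lane where deglycosylated mouse LAMP-2 should be, although findings differ among labs and its users should check for themselves. Your antibody binds the cytoplasmic tail, which has no glycans for the enzyme to remove. Go ahead as usual.

1. Estimate the product at 0.11 kDa per residue. A mature chain of about 390 residues gives roughly 43 kDa, and remaining O-glycans may add a little.
2. Prepare two tubes per lysate, each holding 20 µg of protein in 10 µL with 0.5% SDS and 40 mM DTT. Heat at 100 °C for 10 minutes, then cool.
3. Add 2 µL of 10× reaction buffer, 2 µL of 10% NP-40 and 5 µL of water. The NP-40 keeps SDS from inhibiting the enzyme.
4. Add 1 µL of PNGase F to one tube and 1 µL of water to its mock partner. Incubate at 37 °C for one hour, or as your supplier directs.
5. Add sample buffer, run all four reactions side by side on a gradient gel, transfer, and probe with your present antibody.
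6. Probe the same reactions for LAMP-1 with C54H11 to confirm that a control glycoprotein has shifted.

The mocks should retain their broad bands, while the digests should give sharper ones around 40-50 kDa. If the myoblast and myotube products line up, the original difference lay in N-glycosylation. If you see intermediate bands, repeat with more enzyme or a longer incubation. If a gap remains after complete digestion, N-glycans are not the whole explanation, and O-glycans are worth considering next.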